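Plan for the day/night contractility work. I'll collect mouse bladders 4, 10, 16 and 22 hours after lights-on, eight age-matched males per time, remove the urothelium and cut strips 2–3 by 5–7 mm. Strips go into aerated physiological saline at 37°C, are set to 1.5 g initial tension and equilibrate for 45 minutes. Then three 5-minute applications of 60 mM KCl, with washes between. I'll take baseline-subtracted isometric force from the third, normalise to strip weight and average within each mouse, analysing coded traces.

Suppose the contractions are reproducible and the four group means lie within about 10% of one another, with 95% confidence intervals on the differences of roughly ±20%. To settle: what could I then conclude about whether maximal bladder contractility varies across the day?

I could conclude that maximal detrusor contractility, measured as the response to 60 mM KCl, shows no detectable variation across these four times in male mice. A large daily swing would be unlikely, although a modest one would remain possible.

The confidence intervals set the size of that claim. Where two means are nearly equal, the data allow a true difference of about 20% either way. Where they differ by 10%, the interval runs from roughly −10% to +30%. That argues firmly against a 50% or twofold change, but a 10–15% rhythm could go unnoticed.

Could 1.5 g stretch the strips too little and flatten a real difference? They would have to be so slack that force was barely measurable, or sit at systematically different points on the length–tension curve in a way that happened to cancel the rhythm. But 1.5 g is about 15 mN, a substantial preload for mouse strips of this size, and detrusor develops good force over a broad range of lengths. Every group also gets the same preload. Being somewhat off the optimum would reduce force by a similar fraction in each, preserving the percentage differences I am comparing. With reproducible contractions, I have no reason to change the tension or weaken the conclusion on that account.

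KCl depolarises the muscle directly, so the result describes its capacity to generate force following calcium entry. Normalising to weight allows for strip size, and averaging within animals gives eight independent values per time.

I would report each difference with its interval and write: “KCl-evoked detrusor force did not differ detectably at 4, 10, 16 and 22 hours after lights-on, and differences greater than about 20–30% between these times are unlikely.”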